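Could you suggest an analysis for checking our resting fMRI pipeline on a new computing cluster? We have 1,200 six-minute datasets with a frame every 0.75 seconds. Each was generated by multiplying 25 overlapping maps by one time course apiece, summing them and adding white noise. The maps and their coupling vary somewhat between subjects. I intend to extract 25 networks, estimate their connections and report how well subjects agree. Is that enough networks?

Most people would start by fitting 25 modes, and here that is right.

With real scans from a large cohort, I would also run stochastic PROFUMO at 100 and 150 modes. A broad brain network contains parts with different time courses, and merging them probably creates spurious edges that vary between people. Extra modes give those parts their own signals. Your networks, however, were each built from exactly one time course. They have no hidden parts to separate, so proceed as you intended.

1. Fit 25 modes to all the datasets with stochastic PROFUMO, which allows modes to overlap and correlate.
2. Confirm that all 25 are non-empty and look like networks, both in the group and in individual subjects.
3. Correlate each subject's maps with the group maps. Inspect values below 0.1 for noise, and values above 0.99 for estimates that have fallen back on the group prior.
4. Pair the fitted maps one to one with the generating maps by spatial correlation, aligning their order and signs.
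5. Form each subject's time course correlation matrix C and calculate P = inverse(C + 0.01I), where I is the identity matrix. The partial correlation between modes i and j is r = −P_ij / sqrt(P_ii × P_jj). Convert it with z = atanh(r).
6. Correlate the upper triangles of these matrices for every pair of subjects, and report the average as your measure of agreement.
7. Repeat the last two steps with the generating time courses. Compare the recovered edges with these known edges, and the recovered agreement with the agreement you built in. Excess agreement could mean that the model is pulling subjects toward the group.

If recovery is poor, examine convergence, the noise level and the installation. The number of modes already matches the number of sources.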